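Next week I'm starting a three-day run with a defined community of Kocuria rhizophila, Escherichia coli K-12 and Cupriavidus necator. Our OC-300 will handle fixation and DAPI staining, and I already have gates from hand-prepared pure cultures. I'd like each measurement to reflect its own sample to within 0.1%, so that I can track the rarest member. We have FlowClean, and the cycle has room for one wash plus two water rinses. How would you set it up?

Dilute the FlowClean to 1%, using 4 mL in 396 mL ultrapure water. Run it through the complete sample path after every measurement, followed by both rinses.

Drop the 0.1% goal, because about 1–4% will still carry over and could make a vanishing member seem present. Going stronger won't rescue it. Neat cleaner is hardly better than water at clearing cells, and neat or 10% cleaner can distort the patterns your gates depend on.

Experience with this wash is limited, so alternate each species with blanks and compare against your manual plots.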